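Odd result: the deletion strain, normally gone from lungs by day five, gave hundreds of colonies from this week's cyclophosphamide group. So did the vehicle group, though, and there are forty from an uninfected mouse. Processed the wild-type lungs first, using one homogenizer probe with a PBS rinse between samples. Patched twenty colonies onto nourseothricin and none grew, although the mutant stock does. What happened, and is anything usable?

This is almost certainly wild-type carryover on the probe. A PBS rinse leaves live cells in the shaft, the uninfected lung should have yielded none, and the patched colonies lack the mutant's resistance.

To confirm, run deletion-junction and wild-type PCRs on several colonies, including some from the uninfected mouse. Check the saved inoculum or its plates too, since a mix-up there would also give sensitive colonies, although it wouldn't explain the uninfected lung.

The wild-type counts are provisionally usable, but only the first sample escaped possible carryover. The mutant counts say nothing about cyclophosphamide, and zero resistant colonies out of twenty still allows up to about 14% mutant.

You may salvage something by promptly plating refrigerated homogenates on nourseothricin, or replica-plating the original plates onto it, with both stocks as controls. Treat resistant counts as exploratory, since mutant could also have passed between samples.

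For the repeat:

1. Use a separate sterile bead tube or disposable probe per lung. If you must share, dismantle and clean the probe between samples, disinfect for the full contact time, and rinse thoroughly with sterile water.
2. Process uninfected lungs first, then mutant, then wild type.
3. Homogenize and plate PBS blanks between groups.
4. Plate with and without nourseothricin, so that contamination shows up immediately.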